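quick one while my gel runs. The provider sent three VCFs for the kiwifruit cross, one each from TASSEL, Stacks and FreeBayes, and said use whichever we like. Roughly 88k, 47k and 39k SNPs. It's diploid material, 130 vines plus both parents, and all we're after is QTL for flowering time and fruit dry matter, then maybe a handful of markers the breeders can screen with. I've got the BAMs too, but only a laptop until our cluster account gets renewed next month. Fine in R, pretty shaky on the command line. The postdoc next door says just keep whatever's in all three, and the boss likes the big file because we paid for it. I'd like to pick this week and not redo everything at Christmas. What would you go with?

I'd take FreeBayes, which gives useful quality and allele depth information. With 130 vines, a few thousand good SNPs will saturate the map, so 88k adds little, and intersecting files discards good markers without fixing genotypes. TASSEL's extras may partly be false heterozygotes at monomorphic sites, even at high genotype quality. To check for your boss, count each whole file's well-called sites with under 20% heterozygous vines (probably spurious) versus 40 to 60% (mappable). Your laptop and R will do.

1. Load the FreeBayes file with vcfR, keep biallelic SNPs, and mask calls below 8 reads.
2. Remove off-type vines, then require 85% call rate, confident parents and sensible segregation (about 40 to 60% heterozygous).
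3. Thin to 2,000 or 3,000 markers and build parental maps in OneMap or ASMap, expecting 29 groups each.
4. Scan each in R/qtl as a backcross.

If the groups form cleanly, you're settled. Only if there are big gaps, try the TASSEL file with the same filters. Keep the BAMs for checking flanking variants when designing the breeders' KASP assays.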